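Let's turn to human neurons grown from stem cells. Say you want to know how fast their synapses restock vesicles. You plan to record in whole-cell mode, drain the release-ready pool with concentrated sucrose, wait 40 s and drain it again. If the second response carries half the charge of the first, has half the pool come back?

Measure the pipette-to-cell resistance before each pulse: cancel pipette capacitance, step down 5 mV, and divide that voltage by the peak capacitive current. This resistance roughly doubles between such pulses in cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both. Should human neurons follow suit, theory says you would underestimate restocking. So multiply each response's current by its uncompensated resistance, and compare that voltage error with the gap between holding and reversal potentials. If both errors are negligible, say half refilled. Otherwise, report only rough relative recovery at 40 s.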